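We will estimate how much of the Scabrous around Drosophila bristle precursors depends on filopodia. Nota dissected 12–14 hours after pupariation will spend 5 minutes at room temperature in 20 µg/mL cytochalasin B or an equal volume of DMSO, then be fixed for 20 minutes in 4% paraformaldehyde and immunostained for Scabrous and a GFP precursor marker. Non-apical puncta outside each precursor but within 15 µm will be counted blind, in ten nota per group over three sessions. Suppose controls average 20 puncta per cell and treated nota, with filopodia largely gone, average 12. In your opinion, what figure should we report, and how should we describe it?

Report a 40% reduction, from 20 to 12 puncta per precursor, with a confidence interval calculated using nota as the replicates and accounting for session. Describe it as the fraction of nearby, non-apical Scabrous puncta lost on acute actin disruption, consistent with about 40% depending on intact filopodia.

The arithmetic is (20 − 12)/20. The DMSO group shares the dissection, solvent exposure and fixation, and blind counting protects the comparison.

Cytochalasin acts on actin throughout the cell, so I considered whether it could lower the count by trapping Scabrous inside precursors. Five minutes gives that little opportunity. Stopping secretion prevents new puncta from appearing but leaves existing ones in place. To explain the whole drop, the block would have to be immediate and complete, and the puncta would need a half-life of roughly seven minutes. A complete block is unlikely, since much secretory traffic uses microtubules and continues when actin is disturbed. Filopodia, by contrast, can collapse within minutes and take their cargo with them, which fits both the timing and their observed disappearance.

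Suitable wording would be: "A five-minute cytochalasin B treatment largely eliminated filopodia and reduced non-apical Scabrous puncta within 15 µm of precursors by 40% (20 versus 12 per cell; ten nota per group), supporting a role for filopodia in Scabrous distribution." The remaining 60% can be described as persisting after treatment, since it may include protein that filopodia delivered earlier.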